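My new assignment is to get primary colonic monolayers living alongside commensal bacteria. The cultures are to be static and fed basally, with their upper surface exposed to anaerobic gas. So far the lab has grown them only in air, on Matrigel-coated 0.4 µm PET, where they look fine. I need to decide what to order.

Looking fine in air tells me little. On these inserts, an anaerobic top brings damaged patches, and adding bacteria can cost most of the sheet. Buying larger pores alone would leave me without confluence.

I will order 8 µm PET, collagen I, aminosilane and glutaraldehyde. After plasma treatment and chemical activation to anchor the collagen, I will gel it on the membrane, dry it to about 5 µm, rinse, and add Matrigel. The evidence is slim, so I will take each donor through the entire exposure on both supports and compare coverage across whole membranes.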